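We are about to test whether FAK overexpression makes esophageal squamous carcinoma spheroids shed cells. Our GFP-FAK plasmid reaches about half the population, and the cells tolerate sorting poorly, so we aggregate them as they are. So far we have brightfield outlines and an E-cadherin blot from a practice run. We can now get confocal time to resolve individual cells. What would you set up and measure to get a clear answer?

Grow GFP-only spheroids in their own wells, and use them as the reference for your whole population, your positive cells and your negative cells. With FAK, detachment and weakened junctions can appear chiefly in cells with no visible GFP. Taking those as controls could lead you to conclude that FAK prevents the shedding it actually provokes.

First, transfect both plasmids on the same day, adjusting conditions until efficiency and spheroid size agree. Run a small pilot of independent transfections, and use the variation between them to size the main experiment.

Second, stain for nuclei, E-cadherin, vimentin and N-cadherin, using parallel samples if necessary. The last two can reveal a partial mesenchymal transition in cells that still have E-cadherin. Acquire both conditions with the same settings.

Third, log each cell's GFP status and whether it sits inside the nest, on its border or apart from it.

Fourth, compute (detached/counted with GFP-FAK) − (detached/counted with GFP alone) for each transfection. Do this for all cells, then negatives only, then positives only. The results give the overall effect, the neighbor effect and the response of expressers in that mixed environment, and you should present them in that order. A fold change would be undefined if no control cells detached.

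Fifth, run those three comparisons on the markers, position by position. FAK-positive cells may keep junctional E-cadherin deep in a nest yet lose it at the border. Do not use adjacent negatives as an intensity standard.

Sixth, calculate 4π × area/perimeter² from your outlines, as lower values reveal emerging strands. A nearly unchanged area or blot does not exclude a response.

Finally, combine prelabeled, never-transfected cells with each set of transfectants and count their departures. FAK's influence on neighbors rests mostly on qualitative images, has no known mechanism and could reflect transgene loss. Without this step, say only that your findings are compatible with it.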